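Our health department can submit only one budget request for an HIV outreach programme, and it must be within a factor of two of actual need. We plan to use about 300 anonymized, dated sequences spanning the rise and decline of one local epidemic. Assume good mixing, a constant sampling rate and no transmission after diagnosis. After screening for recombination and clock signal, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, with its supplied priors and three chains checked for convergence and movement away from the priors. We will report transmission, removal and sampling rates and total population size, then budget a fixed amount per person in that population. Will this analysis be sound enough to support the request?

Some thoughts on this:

Your budget scales directly with total population size, so that one estimate has to be right within twofold. Recombination or a weak clock could distort the tree, but you are screening for both. A fall in sampling or transmission confined to subgroups could imitate a waning epidemic, but your assumptions exclude those.

The harder question is whether populations of very different sizes could leave similar trees. Your sequence count is roughly the population multiplied by the fraction ever infected and the fraction of infections sampled. If 80 percent become infected, 300 sequences could come from 750 people with half of infections sampled, or 7,500 with one in twenty sampled. Branching times help less than you might hope. In a constant-rate birth-death model, they determine net growth and the product of the transmission and sampling rates, giving two quantities for three unknowns. Covering the decline adds information, because susceptible depletion bends the curve, and a smaller epidemic makes sampled lineages share ancestors sooner. However, this model extracts that information through an approximation using simulated epidemic trajectories, and removal, sampling and population size can still trade off. The supplied priors, which know nothing about your community, may then largely settle the scale.

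Your checks would not necessarily reveal this. Three chains sharing the same priors and approximation can agree on the same biased answer. Each parameter can also move away from its prior because the data constrain a combination of parameters, without locating that one correctly. Even a narrow interval could therefore miss the true population severalfold.

I would not rest your only request on this analysis. I am fairly confident that the risk of a greater than twofold error is substantial, though unsure of its direction. Constrain the sampling proportion using your department's diagnosis records, allowing for undiagnosed infections. Then fit simulated epidemics of known, widely differing sizes with the identical setup, and use the estimate only if those fits reliably land within twofold.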